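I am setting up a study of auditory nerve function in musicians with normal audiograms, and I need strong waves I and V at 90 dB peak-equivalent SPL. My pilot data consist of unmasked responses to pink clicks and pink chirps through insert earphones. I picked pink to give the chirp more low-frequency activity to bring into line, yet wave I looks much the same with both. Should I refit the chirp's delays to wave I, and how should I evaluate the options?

Look at the spectrum before touching the delays. At your level, low frequencies reach the basal cochlea as well as their own place. With a click, the base receives both inputs at once. With a chirp they arrive in succession, which probably explains why its response becomes smaller.

Pink weighting makes this worse. Expect the highest band to lose around a third, against a few percent with white, while the lowest gains roughly two fifths either way. White should therefore give the better chirp benefit for wave V as well as for the more basal wave I.

1. Add a white pair. Match each chirp to its click in magnitude spectrum and energy, compensating a delay of 4.54 × f^(−0.436) ms, with f in kHz.
2. Record all four stimuli at your study level, in quiet and with spectrally matched noise highpass-filtered at 0.5, 1, 2, 4 and 8 kHz. The masked chirps are essential, since moving click responses in time cannot expose a loss.
3. Take the 0.5 kHz condition as the lowest band, subtract successive conditions for the middle bands, and use quiet minus 8 kHz for the highest.
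4. Line up click and chirp in each band. Integrate absolute amplitude at about 2–5 ms for wave I and 5–9 ms for wave V, adjusted to your latencies.
5. Find 100 × (chirp − click)/click, bootstrapping over musicians. Pure synchronization allows no negative values. See whether basal losses and apical gains together explain your unmasked result.
6. Consider refitting only if the I–V interval falls steadily with band frequency and summing bands on average wave-I latencies beats summing on wave-V latencies. Expect little from this or from sex-specific delays. Individual alignment may help, but test it on held-out trials, because noise aligns too.

The sizes are tentative, the evidence for differences between bands is modest, and the mechanism is inferred. Recheck before working near threshold or with impaired ears.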